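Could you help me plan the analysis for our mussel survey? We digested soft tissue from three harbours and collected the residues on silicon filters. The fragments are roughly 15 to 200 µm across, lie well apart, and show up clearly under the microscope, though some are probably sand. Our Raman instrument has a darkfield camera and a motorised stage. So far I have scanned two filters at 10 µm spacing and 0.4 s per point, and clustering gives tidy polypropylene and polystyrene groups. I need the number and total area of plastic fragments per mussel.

Your scans probably read low. Spectra weaken towards fragment edges, so short exposures leave rims unassigned and can lose whole fragments. Patchy assignment can also split one fragment into several. You could be seeing only half the particles and a third of the area, although these are not correction factors. Count and size from photographs, and use Raman for identification.

1. Clamp each filter flat and photograph it in darkfield, with your smallest target covering more than about 50 pixels. Keep deposits sparse, since touching fragments merge.
2. Blur lightly, then threshold each pixel against its Gaussian-weighted local mean minus a constant. Run separate passes for large and small fragments, starting with windows of about 49 and 9 pixels. A global threshold can miss many.
3. Mark several images by hand. Tune the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret diameters. Inspect misses and false detections separately, because they cancel in totals.
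4. Collect about 20 s of signal at each fragment's centre, moving well inside the material for curved or hollow pieces, and match it against a library. Try several positions on some fragments to confirm that one is representative.
5. Count confirmed plastics and sum their optical areas. If you can measure only a random n of N detected particles, multiply both totals by N/n. Divide by the number of mussels the filter represents.

Findings differ between labs, so check the loss on your two scans. Overlay them on the photographs, rejoin split regions, and take longer spectra from visible fragments left unassigned. Mapped area divided by confirmed optical area estimates your recovery. Reserve slow, careful mapping for fragments with poor contrast or mixed composition.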